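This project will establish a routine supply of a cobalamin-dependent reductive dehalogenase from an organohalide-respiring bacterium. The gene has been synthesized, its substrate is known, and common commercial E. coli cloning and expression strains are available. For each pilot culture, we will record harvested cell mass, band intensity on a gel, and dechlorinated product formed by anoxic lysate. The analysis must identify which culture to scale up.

This enzyme requires cobalamin and two [4Fe-4S] clusters, so band intensity may reward inactive protein. Cultures will instead be ranked by product per cell mass. Our lead candidate will be trc expression in DH5α, which can substantially outperform BL21(DE3) even with native B12 uptake. We will add high-copy pRSFDuet carrying btuCEDFB, since it can roughly double loading and activity without T7 polymerase. Because support for both choices is limited, we will compare hosts carrying identical plasmids, include an empty-helper control, and measure cobalt per purified enzyme before scaling up.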